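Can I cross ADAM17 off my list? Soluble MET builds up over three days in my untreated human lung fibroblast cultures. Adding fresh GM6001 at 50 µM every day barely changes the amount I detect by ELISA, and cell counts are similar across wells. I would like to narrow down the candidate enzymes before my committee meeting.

Not yet. Even high, daily doses of GM6001 or BB-94 can miss ADAM17-dependent shedding in long, unstimulated cultures. How widely this happens is unknown, so let stable knockdown decide for your cells.

Compare two lentiviral ADAM17 shRNAs with a non-targeting control, measuring soluble MET per cell after 72 hours. Keep ADAM17 if both lower it. Cross it off only if strong depletion, verified before and after collection, gives a confidence interval excluding meaningful reduction. Inhibition by overexpressed TIMP-3, but not TIMP-1 or TIMP-2, supports ADAM17 provided the cells stay alive.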